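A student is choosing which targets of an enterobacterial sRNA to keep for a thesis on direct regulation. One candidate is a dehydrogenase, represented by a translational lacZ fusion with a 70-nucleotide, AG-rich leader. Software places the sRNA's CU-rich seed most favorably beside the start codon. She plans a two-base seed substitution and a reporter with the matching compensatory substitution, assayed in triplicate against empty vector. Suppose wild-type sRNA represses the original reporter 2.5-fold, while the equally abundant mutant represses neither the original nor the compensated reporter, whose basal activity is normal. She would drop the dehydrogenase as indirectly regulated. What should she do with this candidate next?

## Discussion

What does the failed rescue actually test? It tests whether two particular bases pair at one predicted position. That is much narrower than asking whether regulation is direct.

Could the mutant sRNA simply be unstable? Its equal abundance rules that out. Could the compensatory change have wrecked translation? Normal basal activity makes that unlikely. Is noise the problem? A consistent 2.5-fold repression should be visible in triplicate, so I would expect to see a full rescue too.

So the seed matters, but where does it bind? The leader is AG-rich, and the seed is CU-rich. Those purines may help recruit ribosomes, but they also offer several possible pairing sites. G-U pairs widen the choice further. Must the sRNA use only one of them? Her design quietly assumes so. Yet a leader this rich in purines could hold two matches to the same seed, with repression needing both. Her seed substitution would then break both duplexes, and her reporter would repair just one. A direct target would give exactly her result. With a single site, her test would have been fine.

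Would wild-type sRNA on the compensated reporter settle it? No. The untouched site might sustain some repression, so a remaining response would not exclude the predicted site.

She should keep the dehydrogenase as unresolved. She should mask the favourite match and search the leader and early coding region again, including weaker matches with G-U pairs. Then she should compensate the plausible sites singly and together, testing each reporter with both sRNAs against its own empty vector control. If only the combined reporter responds to the mutant and escapes the wild type, both sites contribute, and the gene belongs in her thesis.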